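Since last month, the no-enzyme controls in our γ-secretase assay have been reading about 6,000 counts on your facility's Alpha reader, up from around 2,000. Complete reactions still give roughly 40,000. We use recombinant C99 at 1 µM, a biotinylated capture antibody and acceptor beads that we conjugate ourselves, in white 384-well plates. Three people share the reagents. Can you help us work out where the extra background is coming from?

My best bet is the C99 stock, followed by your acceptor bead conjugate, then contamination of a shared reagent. With complete reactions steady at 40,000, a change in reader sensitivity is unlikely.

One plate should separate these. Run triplicates of buffer alone, both beads without antibody, full detection mix without C99, and your usual no-enzyme control. Repeat the last with one fresh component at a time, and see where the extra counts appear.

- If they depend on C99, suspect aggregation or breakdown into fragments that your antibodies recognize. At 1 µM, a tiny fraction is enough. Try an untouched aliquot or earlier prep, and spin it at 20,000 g for 15 minutes. Improvement after spinning suggests aggregates, while background that grows at 37°C suggests a contaminating protease and calls for repurification.
- If they appear without C99 and fall with a different bead batch, the conjugate has probably aggregated or was poorly blocked. Wash and briefly sonicate it, or conjugate a new batch. If changing the biotinylated antibody helps instead, spin or replace that stock.
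- If they disappear with fresh buffer, suspect carryover of Aβ standard or enzyme. Replace the opened working stocks, including C99, and handle concentrated standards separately.
- If buffer alone reads high, try a new box of plates, dark-adapt before reading, and have us check the protocol and optics. Keep blanks away from bright wells to exclude crosstalk.

Before setting up, ask all three users what was newly made or opened last month, since that may tell you which swap to try first. If no single swap helps, replace everything together, then titrate the antibody (about 0.3 to 3 nM) against acceptor beads (10 to 20 µg/mL) for the best signal to background.

Meanwhile, your window is still nearly sevenfold, which is usable if Z′ stays above 0.5. Give each person their own single-use C99 aliquots, and save some of each good bead batch as a reference.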